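A detector proven on one form of its target may overlook another while returning a believable answer.

In large genome assemblies, standard repeat-finding software searches for dispersed elements and short repeating units. Long tandem arrays can escape both searches, so the repeat total looks reasonable but falls far short.

In the cattle bacterium Mycoplasma bovirhinis, primers based on the reference strain miss a second version of the gene parC. A mutation associated with poor antibiotic response often lies only there, so clean sequence reads overstate susceptibility.

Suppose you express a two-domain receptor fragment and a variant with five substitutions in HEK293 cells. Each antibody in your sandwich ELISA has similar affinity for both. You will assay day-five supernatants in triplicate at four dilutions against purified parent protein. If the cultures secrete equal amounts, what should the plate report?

Here too, performance on a reference is trusted for a relative, and whatever goes unseen will be counted as missing.

| Detector | Trusted on | May misjudge |
|---|---|---|
| Repeat search | Dispersed and short repeats | Long arrays |
| Primers | Reference parC | Second version |
| Complete sandwich | Parent fragment | Variant |

The plate therefore need not report equality, and you might wrongly blame the substitutions for poor secretion. The match is imperfect: both antibodies bind the variant, so you can recalibrate without adding a detector. Neither the size nor the direction of error is predictable.

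**What to know:** Single-antibody affinities don't test detection of captured protein. A variant can read at about a quarter of its true concentration, possibly because capture reshapes the detection epitope. A constant bias leaves replicates tight and dilutions linear.

**What to do:** Purify both proteins from the same host and process, and quantify them by A280. Titrate them together in sample medium, fit four-parameter logistic curves, and read each supernatant against its matching protein before comparing secretion.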